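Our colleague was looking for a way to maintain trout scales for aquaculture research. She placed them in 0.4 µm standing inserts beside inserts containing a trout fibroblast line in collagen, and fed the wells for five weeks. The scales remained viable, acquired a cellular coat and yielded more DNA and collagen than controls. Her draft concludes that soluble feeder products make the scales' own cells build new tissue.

The draft needs to establish the origin of that coat. Over three weeks or so, fibroblasts from a gel may enter a nearby insert and bury its contents in cells and matrix. This could explain both assay results without harming the scales. The concern rests on microscopy in one system, and results elsewhere vary, so she should test it directly in trout.

The main revision is a repeat with stably fluorescent feeders, since morphology and collagen I cannot assign origin. She should include feeders beside empty inserts and inspect weekly, remembering that clean blanks do not vouch for wells containing scales. At harvest, she should image before rinsing, stain the floor and both membrane faces for nuclei, and look for the label in the coat itself. Feeder gels and unexposed scales supply the controls.

She should give the proportion of affected wells and the results with and without them. Filtered conditioned medium would test her soluble explanation. For now, her data show a co-culture benefit in which contact may have played a part.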